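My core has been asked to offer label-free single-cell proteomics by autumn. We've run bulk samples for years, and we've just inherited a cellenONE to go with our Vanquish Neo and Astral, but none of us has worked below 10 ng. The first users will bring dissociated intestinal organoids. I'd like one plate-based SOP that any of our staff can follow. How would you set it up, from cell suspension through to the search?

Use a one-pot, 384-well workflow. Dissociate with TrypLE, wash thoroughly in cold PBS to remove Matrigel, strain, and dilute to 200 cells/µL with viability dye.

Sort live singles into 1 µL of 0.05% DDM, 100 mM TEAB, 1 mM fresh DTT and 10 ng/µL trypsin/Lys-C. Digest for two hours at 50 °C with automated rehydration, add 3 µL of 0.5% TFA to reach about pH 2, seal and freeze. DTT recovers cysteine peptides, and acid slows reoxidation, so skip alkylation. Gains vary between labs, so first compare identifications with and without DTT, including after storage.

Inject everything onto a 75 µm column at 200 nL/min with a 20-minute gradient. Start DIA at 400 to 800 m/z, 20 Th windows and 40 ms injections, with FAIMS if available. Search in DIA-NN or Spectronaut at 1% FDR, without fixed carbamidomethylation.

Include sorted-buffer blanks, ten-cell wells and 250 pg HeLa standards on every plate. Before accepting organoids, have each operator reproducibly reach 3,000 proteins from single HeLa cells.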